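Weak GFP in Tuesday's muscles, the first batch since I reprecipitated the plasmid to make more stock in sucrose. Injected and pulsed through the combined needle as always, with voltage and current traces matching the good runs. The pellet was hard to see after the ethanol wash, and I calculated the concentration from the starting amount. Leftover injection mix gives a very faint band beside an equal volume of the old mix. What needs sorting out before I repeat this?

You most likely lost the plasmid during reprecipitation, probably when removing the ethanol wash, so Tuesday's muscles were underdosed. The faint band supports that, and the matching traces argue against an electrical fault. You need a stock with a measured concentration before repeating.

The other possibility is that the DNA never fully dissolved. If you still have the tube, rinse its walls with a little vehicle, leave it overnight at 4°C, and measure what comes off. Measure both mixes too, preferably with a fluorescent DNA assay, or by A260 against a sucrose blank. Then run 200 ng of each on a gel, uncut and digested. Matching bands mean only the concentration was wrong, whereas smearing or mostly nicked plasmid calls for a fresh prep.

For the next precipitation, use 0.1 volume of 3 M sodium acetate and 2.5 volumes of ethanol, and spin at 12,000 g or more for 20 to 30 minutes with the hinge outward so you know where the pellet is. Wash twice with 70% ethanol, since leftover salt raises the vehicle's conductivity, respinning and pipetting off each time. Keep the supernatants until you've confirmed recovery.

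Air-dry briefly, dissolve fully, and match the old mix's measured concentration. Repeat with unchanged pulse settings, including a leg or two with the old mix if enough remains.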